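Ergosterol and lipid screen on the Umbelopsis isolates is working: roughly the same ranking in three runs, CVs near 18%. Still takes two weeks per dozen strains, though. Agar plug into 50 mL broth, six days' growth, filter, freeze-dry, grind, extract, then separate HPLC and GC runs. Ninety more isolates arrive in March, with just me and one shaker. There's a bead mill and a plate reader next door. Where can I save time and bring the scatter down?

I'd shrink the cultures, screen with Nile red on the plate reader, and save chromatography for the best fifth.

Start with the inoculum, since plugs are a likely source of scatter. Use counted spores at about 100,000 per mL, or blended mycelium for poor sporulators. Grow 2 to 3 mL cultures in deep 24-well plates with breathable seals at around 250 rpm, keeping your medium and six days. Ninety isolates in triplicate, with two reference strains per plate, fit on about 13 plates, or two staggered batches.

Wash the biomass, freeze-dry it together in preweighed bead tubes, weigh, and mill for two or three 30 second bursts, cooling between them. That replaces hand grinding and should make extraction more even.

For the lipid ranking, try equal amounts of homogenized biomass with Nile red at about 1 microgram per mL, exciting near 530 nm and reading near 580 nm. For ergosterol, saponify a portion in alcoholic KOH at 80 °C for an hour, extract into heptane and read at 282 nm in quartz, protecting extracts from light. If fatty acid composition is the goal, use direct transesterification of 5 to 10 mg and GC instead of dye.

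Before March, put your existing dozen through this and check that the ranking holds. If they clump badly in wells, use 10 mL in vented 50 mL tubes.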